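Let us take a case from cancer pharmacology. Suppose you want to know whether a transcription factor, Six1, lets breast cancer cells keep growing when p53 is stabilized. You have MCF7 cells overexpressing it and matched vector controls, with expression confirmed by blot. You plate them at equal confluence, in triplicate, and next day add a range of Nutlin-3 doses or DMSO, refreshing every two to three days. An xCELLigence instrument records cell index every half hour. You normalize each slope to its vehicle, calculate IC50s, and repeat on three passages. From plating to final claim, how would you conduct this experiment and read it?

We can run this as planned, and a consistently higher IC50 in the Six1 cells would mean that Six1 helps them keep growing under Nutlin-3. We fit slopes over the same window after dosing, ending before the vehicle wells plateau and skipping the brief disturbances from medium changes. We average the triplicates, fit one curve per line per passage, and compare the three pairs of log IC50s.

Cell index does reflect spreading and attachment as well as number, so could shape alone pass for resistance? Any steady difference in signal per cell cancels when we divide each line by its own vehicle. To mislead us, the drug would have to enlarge Six1 cells selectively, enough to mimic days of division. Yet flattening usually accompanies p53-driven arrest, so it should mostly lift the signal of the more sensitive line and narrow a real gap.

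We therefore report the fold shift in IC50 with its confidence interval. A reproducible rightward shift supports Six1-mediated resistance in MCF7 cells, while overlapping curves give no evidence of protection.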